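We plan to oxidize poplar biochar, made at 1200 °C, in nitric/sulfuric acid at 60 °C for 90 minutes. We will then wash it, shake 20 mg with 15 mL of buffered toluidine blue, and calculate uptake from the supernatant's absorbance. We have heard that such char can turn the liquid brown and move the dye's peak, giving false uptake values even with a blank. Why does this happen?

Char treated this way can indeed brown the liquid after washing and move the band about 35 nm toward longer wavelengths. The leading explanation for the color is that the char's surface breaks down. The shift has several candidate causes: shed material could bind the dye, or leached ions or a drifting pH could alter its form or aggregation.

The false values follow directly from the optics. Model the band as a Gaussian of height kc, where k is the calibration slope and c is concentration, with full width w at half height. If it moves by d without changing height, the absorbance at the original maximum is

A = B + kc × exp(−4 ln 2 × d²/w²),

where B is the brown background. Left in, B inflates the concentration and lowers apparent uptake. A blank removes B, but the exponential factor survives. With w = 90 nm and d = 35 nm, that factor is about two thirds, so a char that adsorbed nothing would be credited with about a third of the dye.

One reading cannot separate that factor from c. You therefore need the whole band, along with a sample in which c is known.

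To obtain them, shake 20 mg of your char in 15 mL of buffer alone, exactly as in the assay. Centrifuge and check that the pH has held. Keep some of the solid-free liquid to measure B, and add a known quantity of toluidine blue to the rest. Scan that mixture and your test supernatant, subtract B at every wavelength, and compare both with dye in buffer.

Agreement in the position and shape of all measurable bands, together with a correct reading of the added dye, shows that the calibration applies. Then cf = (A − B)/k, and percent adsorption is 100 × (ci − cf)/ci for initial concentration ci. If either condition fails, withhold the percentage, and try chromatography validated by spike recovery if you need this particular char's uptake.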